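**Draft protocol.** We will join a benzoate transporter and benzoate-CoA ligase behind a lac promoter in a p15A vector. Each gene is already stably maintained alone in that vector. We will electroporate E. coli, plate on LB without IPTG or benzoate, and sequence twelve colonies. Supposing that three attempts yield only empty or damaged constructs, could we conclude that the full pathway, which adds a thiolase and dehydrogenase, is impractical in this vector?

**Comments.** The usual fear would be a toxic membrane protein, but the host already tolerates this transporter in this vector.

My concern is that withholding the trigger is treated as equivalent to removing the machinery. Things switched off commonly keep some activity, which matters wherever there is little margin. Room lighting can disturb faint deuterium magnetic resonance signals even when dark, probably because its drivers remain energised.

Here the promoter leaks both proteins, and yeast extract contains traces of benzoate derivatives. The narrow margin is the CoA supply, which probably drains into a thioester that E. coli cannot metabolize. You would be abandoning a workable pathway because its first half is harmful alone.

The conclusion therefore wouldn't follow. A construct that also consumes benzoyl-CoA can be obtainable when the smaller one isn't, and slow consumption may be enough. Revise as follows.

1. Remove every intermediate that has uptake and activation without a route to release CoA.
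2. Put the thiolase and dehydrogenase into the vector first, checking that the host supplies their cosubstrates.
3. Add the transporter and ligase to that plasmid.
4. Assay thioester formation in recovered clones.
5. Test uptake by comparing growth with a transporter-free control across benzoate concentrations, including 10 mM, with and without IPTG.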